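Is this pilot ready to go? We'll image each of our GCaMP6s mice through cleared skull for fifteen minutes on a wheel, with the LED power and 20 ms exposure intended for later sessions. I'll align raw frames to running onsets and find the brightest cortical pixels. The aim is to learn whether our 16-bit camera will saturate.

This resembles a known trap, in which a specimen's own colour is mistaken for the target. Spores lacking dipicolinic acid can seem to contain it, for example, because other material absorbs at the assay wavelength. Through cleared skull, running can likewise cause a fast rise and slow decline without any indicator, probably through blood absorption, so neural claims need matched GFP mice.

But that error requires you to assign the light to a source, and you aren't doing so. A pixel saturates on total light, and any vascular brightening belongs in that total.

Run it as written. Inspect uncorrected counts, and if peaks approach the ceiling, lower the power or exposure to leave some headroom.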